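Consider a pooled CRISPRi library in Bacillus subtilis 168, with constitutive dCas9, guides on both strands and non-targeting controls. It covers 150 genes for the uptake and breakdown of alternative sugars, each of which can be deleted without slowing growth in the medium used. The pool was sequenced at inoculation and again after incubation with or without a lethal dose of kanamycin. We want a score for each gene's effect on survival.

A guide's untreated frequency is proportional to its initial frequency times its growth. Treatment adds a survival factor, so at equal growth, log2(stressed/untreated) equals log2(survival) plus a constant. Subtracting the control mean removes that constant.

The ratio becomes unusable when strong repression drives untreated counts toward zero, as with ribosomal genes, and mild template-strand guides must then stand in. Here every target is dispensable, so strong guides persist and weak ones should be nearly neutral. Therefore, average the guides that pair with the coding strand as usual, and calculate Z = (gene mean − control mean)/control standard deviation.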